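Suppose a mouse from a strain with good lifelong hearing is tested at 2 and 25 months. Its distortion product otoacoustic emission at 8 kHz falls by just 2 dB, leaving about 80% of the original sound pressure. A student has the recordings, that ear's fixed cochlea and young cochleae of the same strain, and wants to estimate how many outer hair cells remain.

Inferring 80% survival requires pressure to be proportional to local cell number. But pressure also depends on how survivors perform, and possibly on basal contributions, so one amplitude cannot determine number. Survival could be only a quarter to a half, particularly apically, where loss can start. Those fractions are poorly established across strains, so count directly.

In labeled whole mounts, N outer hair cells along length L give density D = N/L. Young ears supply the baseline, so percent survival = 100 × D(old) / mean D(young). Evaluate this at the 8 kHz place, then separately along the spiral.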